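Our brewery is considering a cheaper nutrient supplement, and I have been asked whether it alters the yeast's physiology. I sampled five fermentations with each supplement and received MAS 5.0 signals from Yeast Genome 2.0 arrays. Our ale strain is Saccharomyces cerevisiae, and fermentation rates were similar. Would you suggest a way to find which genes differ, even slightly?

Most people would log the signals and start testing, but MAS 5.0 scaling leaves intensity-dependent distortions that can dominate a list of small differences. Even RMA may retain them, particularly under unbalanced regulation.

Keep the N noncontrol S. cerevisiae probe sets and take log2 values. Calculate r, each row's mean without its highest and lowest quarters. View M = x − r against A = (x + r)/2 for each array x, and likewise view difference against average for the two supplements.

Should the trends stray from zero, rank rows within arrays and shed the (N − 5000)/4 with the highest rank variance overall. Complete four rounds, re-ranking between them. Fit each array's lowess curve f(A), at span 0.25, through only the retained rows, then interpolate and use x − f(A) everywhere.

The 5,000 default comes from larger arrays and covers most yeast genes, so it could include responsive ones. Try a smaller set too, staying well above 500, and compare results. Trust the correction only if the curves follow their points, the plots level out and replicate variance declines. Then run your tests.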